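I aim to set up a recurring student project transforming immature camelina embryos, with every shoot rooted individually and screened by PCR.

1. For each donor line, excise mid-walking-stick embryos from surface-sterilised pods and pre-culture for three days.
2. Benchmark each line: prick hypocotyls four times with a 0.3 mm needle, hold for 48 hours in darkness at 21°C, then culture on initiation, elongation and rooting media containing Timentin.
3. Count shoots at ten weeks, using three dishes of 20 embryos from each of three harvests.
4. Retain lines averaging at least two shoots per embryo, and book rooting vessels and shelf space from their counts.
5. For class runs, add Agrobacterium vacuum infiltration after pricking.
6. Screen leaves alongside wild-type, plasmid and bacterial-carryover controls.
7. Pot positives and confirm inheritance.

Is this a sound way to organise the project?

Your bookings depend on how many shoots each embryo sends to the rooting shelf, so it matters whether the benchmark embryos behave like those in class. They share the same stage, wounding and media, and including Timentin sensibly captures its effects on regeneration. However, the benchmark embryos spend 48 hours recovering from sterile wounds, while the class embryos spend that time with infiltrated tissue and multiplying Agrobacterium.

That difference falls on the wounded cells you expect to produce shoots. Flooding, defence responses and bacterial overgrowth can kill them or stall their development, and lines may differ in sensitivity. A line giving three shoots per embryo after pricking alone could therefore fall below your threshold after infection. Infection can also alter hormone signalling, so I would not assume that the count can only fall. Because every shoot gets its own vessel, either shift carries straight into your bookings, and a single correction factor would not rescue a changed ranking of lines.

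The later risks are better covered. Surviving bacteria could make an untransformed leaf test positive, but your carryover control addresses that. A chimeric shoot could carry the transgene in a leaf without passing it to seed, but the inheritance test will reveal this. With no selective agent listed, most shoots may be negative, although that is a workload you have accepted by screening them all. Some shoots will fail to root, but they still occupy vessels, so counting shoots is appropriate for booking space.

I would make one change: run the benchmark with the full class infiltration, using the same strain, construct, bacterial density, vacuum and co-cultivation, and use those ten-week counts to retain lines and book space. I am fairly confident that the uninfected benchmark risks misleading both decisions, though I cannot predict by how much. The rest can proceed as planned.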